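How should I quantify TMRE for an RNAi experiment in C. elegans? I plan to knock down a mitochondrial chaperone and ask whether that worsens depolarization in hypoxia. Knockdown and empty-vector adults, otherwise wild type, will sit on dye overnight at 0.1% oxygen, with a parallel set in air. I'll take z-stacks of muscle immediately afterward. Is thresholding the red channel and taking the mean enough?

That mean may include more than ordinary mitochondria. Severe hypoxia gives TMRE-stained puncta even in wild-type worms, and in muscle nearly all of them coincide with mitochondrial protein aggregates. Your knockdown might change how many there are. Whether they hold dye through potential or through binding is an open question, so deleting them automatically is no safer than accepting the total.

Start by scoring puncta per field on coded projections for both RNAi treatments at both oxygen levels. Present those numbers apart from brightness. If all groups have very few, use your mean.

If any group has many, measure the knockdown effect once including puncta and once omitting them, with one set of detection parameters throughout. When the two lead to the same conclusion, publish both.

When they don't, treat hypoxic worms with an uncoupler such as FCCP and verify that the normal network loses its stain. Puncta that stay bright give you grounds to try excluding them. Puncta that disappear may have carried real potential signal, so show both results and leave the knockdown's effect undecided.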